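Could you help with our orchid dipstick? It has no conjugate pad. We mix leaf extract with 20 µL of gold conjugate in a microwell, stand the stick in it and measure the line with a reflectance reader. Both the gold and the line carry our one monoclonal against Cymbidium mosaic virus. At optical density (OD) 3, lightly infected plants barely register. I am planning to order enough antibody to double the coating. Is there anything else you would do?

Hold the order until you know which way to move. In your well, detector can occupy viral epitopes before the capture line gets its brief chance. Heavier coating or extra gold could therefore lower the reading, even with free antibody washed away.

Start by adding graded amounts of antibody to OD 1 gold and challenging with salt. The smallest amount holding A540/A620 near 3 is your minimum stabilizing loading. Make blocked, washed batches at 0.5, 1, 1.5 and 2 times this amount, and inspect their spectra for aggregation.

The essential step is to test every batch at OD 0.5, 1, 2, 4, 6 and 8, always using 20 µL and the same mixing time. Make sure the loadings bracket your present coating. Give each combination duplicate sticks with weakly positive extract and with healthy extract. Take the highest reading from a stable batch with clean blanks, and explore further if it sits at a boundary.

Experience varies between labs, so let your reader decide. Some assays peak around OD 0.5, while others gain until background intervenes at OD 4–6.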